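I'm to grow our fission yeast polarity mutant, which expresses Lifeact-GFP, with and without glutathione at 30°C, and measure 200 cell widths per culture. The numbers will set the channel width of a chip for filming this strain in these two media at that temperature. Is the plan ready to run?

Both groups carry a label that touches the machinery shaping them. Such labels can move the baseline, as when a genetic driver for marking fly neurons apparently shortens their branches, possibly through toxicity. Lifeact can partly correct a mutant's shape and so may hide a supplement's benefit. If I were asking whether glutathione repairs polarity, I'd need cells with and without the reporter before believing a negative.

But that error requires tagged cells to stand in for untagged ones, and mine stand only for themselves. Whatever Lifeact does to their width, it will also do in the chip. I'll run the plan as written and size the channels to fit the widest cells across both media.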